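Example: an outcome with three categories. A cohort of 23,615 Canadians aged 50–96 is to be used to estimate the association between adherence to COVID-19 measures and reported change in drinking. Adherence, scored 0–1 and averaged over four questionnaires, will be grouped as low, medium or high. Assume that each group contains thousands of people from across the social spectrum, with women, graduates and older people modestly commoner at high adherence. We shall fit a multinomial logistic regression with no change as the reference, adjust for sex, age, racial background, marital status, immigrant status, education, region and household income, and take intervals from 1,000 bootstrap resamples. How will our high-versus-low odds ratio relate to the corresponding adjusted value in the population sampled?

Your adherence scores are averaged, grouped and then compared among people with similar covariates, so it helps to ask what each step discards. Grouping loses variation within categories, but your target is the same high-versus-low contrast in reported drinking, so that creates no mismatch.

Adjustment then sets aside the part of adherence predicted by age, education, income and the rest. If little remained, the odds ratio would be unstable. Here, though, each group contains thousands of people with broad overlap. Even if the covariates explained a generous 20% of the variation in adherence, the standard error would grow by only roughly 12%. Doubling it would take about 75%, far beyond the modest imbalances you describe. Correlation between income and education mainly blurs their own coefficients, and collinearity does not itself bias the adherence estimate.

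Your high-versus-low odds ratios, one for increased and one for decreased drinking relative to no change, should therefore lie close to the corresponding adjusted values in the population sampled. Resampling participants should give fairly narrow intervals with approximately their stated coverage.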